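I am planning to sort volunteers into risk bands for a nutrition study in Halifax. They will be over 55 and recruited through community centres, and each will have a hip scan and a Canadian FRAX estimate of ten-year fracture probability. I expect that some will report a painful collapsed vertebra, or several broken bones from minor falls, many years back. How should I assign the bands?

Ticking "prior fracture" could place those volunteers too low. In Manitoba scan referrals, with fractures over two years old, major osteoporotic probability needs multiplying by 1.3 after clinical vertebral or multiple fractures, and hip probability by 1.7 after multiple fractures. Hip fracture itself needs no multiplier. But my volunteers are unreferred Nova Scotians, so I can't simply borrow those factors. I'll find comparable local follow-up data and divide observed ten-year incidence, with death as a competing risk, by mean prediction for each fracture history. Then I'll set the bands.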